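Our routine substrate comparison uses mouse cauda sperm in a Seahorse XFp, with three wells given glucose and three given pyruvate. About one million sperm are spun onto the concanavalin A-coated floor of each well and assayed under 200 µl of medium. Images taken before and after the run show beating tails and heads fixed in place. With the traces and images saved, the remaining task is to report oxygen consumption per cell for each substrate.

The usual first move is to divide each rate by the number of sperm in the well, and here that is correct. It fails when sperm swim throughout the medium, because the 2 µl measuring chamber then holds only 1% of them. Such assays need about eight million cells and a denominator based on chamber volume. These sperm are bound to the floor, so they are inside the chamber whenever the probe descends.

1. Keep the load at about one million, because essentially all the attached cells contribute to the signal.
2. Correct against the cell-free wells and confirm that oxygen recovers between readings, as you would in any run.
3. Average the stable baseline cycles, since early readings can wander.
4. Subtract the rate remaining after rotenone plus antimycin A, at 1 µM each, if you want mitochondrial respiration alone.
5. Estimate the attached sperm per well from the images, divide by that number, and compare substrates. Apply no volume correction, which would overstate these rates about 100-fold.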